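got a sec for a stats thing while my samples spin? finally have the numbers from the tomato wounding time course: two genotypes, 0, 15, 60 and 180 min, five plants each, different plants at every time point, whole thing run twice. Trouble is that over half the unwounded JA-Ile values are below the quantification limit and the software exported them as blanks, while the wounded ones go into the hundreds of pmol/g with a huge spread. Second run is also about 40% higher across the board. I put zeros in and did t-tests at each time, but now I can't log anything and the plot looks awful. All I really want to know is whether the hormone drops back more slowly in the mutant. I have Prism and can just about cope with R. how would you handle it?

I'd leave time zero out of the test, log the wounded values and fit one model. Your question is about the decline after the peak, so the unwounded samples aren't needed. Take the zeros out and record those values as below the quantification limit (LOQ).

Logging tames the spread and turns the 40% run difference into a constant offset. In R, with one row per plant and your wild type labelled WT:

```r
library(emmeans)
w <- subset(d, time > 0)
w$time <- factor(w$time)
w$genotype <- relevel(factor(w$genotype), "WT")
fit <- lm(log(JAIle) ~ factor(run) + genotype*time, data = w)
em <- emmeans(fit, ~ genotype*time)
summary(contrast(em, interaction = "revpairwise"),
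        type = "response", infer = TRUE)
```

This compares the fold change between genotypes over each interval, which separate t-tests can't do. If wild type retains 10% of its JA-Ile and the mutant 30%, the ratio is 3, and a confidence interval wholly above 1 supports a slower decline.

- Choose one main interval. I'd use 60 to 180 min, provided both genotypes have peaked by 60. If you test all three, add adjust = "holm" to summary().
- Check plot(fit) for roughly even scatter, and make sure both runs show the effect in the same direction.
- If a couple of wounded values are also below the LOQ, use LOQ/2 and check that using the LOQ gives the same conclusion. If there are many, use censored regression (survreg).

To stay in Prism, log the wounded values, subtract each run's mean log value, and run an ordinary two-way ANOVA on 60 and 180 min. With balanced groups, the interaction gives much the same answer.

For the figure, show individual plants and geometric means on a log axis, with a different shape for each run. Put the unquantifiable values as open symbols on a dotted LOQ line, so the baseline is still visible.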